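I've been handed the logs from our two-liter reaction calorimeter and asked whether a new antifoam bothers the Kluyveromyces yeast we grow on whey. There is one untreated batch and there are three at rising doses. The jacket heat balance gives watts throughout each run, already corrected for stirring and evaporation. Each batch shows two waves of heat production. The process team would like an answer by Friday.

My first impulse is to compare early exponential slopes. But those say nothing about the second wave, and a higher maximal rate could mask poorer nutrient affinity. A bigger vessel changes neither problem.

So I'll integrate the watts, P, into joules, H, and draw P against H. I'll treat the waves as consecutive segments, let H run on, and leave out the transition and tail. Provided heat tracks biomass, each should follow P = r0·H·(H0 − H)/(H0 − H + Hf).

From each peak (Hm, Pm), I can scan s between 0.5 and 1, keeping the smallest residuals. Exhaustion heat is H0 = Hm/s, maximal rate is r0 = (Pm/Hm)·s/(2s − 1), and half-saturation is Hf = Hm·(1 − s)²/[s(2s − 1)].

What matters most is setting both r0 and Hf beside the untreated values for each wave. Higher Hf would mean poorer apparent affinity, though it wouldn't tell me why. If s approaches 0.5, I can't separate the two.

This analysis has had little testing, so I'll request repeat batches to see whether any shift exceeds ordinary scatter.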